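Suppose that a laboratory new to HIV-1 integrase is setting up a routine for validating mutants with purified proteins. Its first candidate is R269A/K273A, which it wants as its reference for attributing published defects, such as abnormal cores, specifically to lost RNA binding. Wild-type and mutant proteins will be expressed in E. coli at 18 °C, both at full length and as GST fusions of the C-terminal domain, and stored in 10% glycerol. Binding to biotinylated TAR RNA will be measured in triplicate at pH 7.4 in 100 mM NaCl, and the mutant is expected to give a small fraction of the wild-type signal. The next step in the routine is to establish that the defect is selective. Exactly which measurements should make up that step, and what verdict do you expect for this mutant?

The usual selectivity panel covers folding, oligomerisation, DNA binding, catalysis and LEDGF/p75 binding. Could your mutant pass it and still mislead you?

Gross misfolding is unlikely for two exposed residues near the end of the C-terminal domain, and the panel would catch it. GST dimerisation could mask weakened binding, but your full-length proteins provide a check. The glycerol and salt are mild and shared with wild type. LEDGF/p75, however, binds mainly the catalytic core, so its retention says little about the surface you have changed.

The harder problem is what else the substitutions do. Removing two positive charges can weaken binding to an acidic protein as well as to RNA. This domain also binds the host protein INI1/SMARCB1, whose acidic Rpt1 region uses a surface overlapping the TAR site. Disturbing that interaction is itself associated with defective particles, so it offers a competing explanation for abnormal cores. Nothing in your TAR assay or the usual panel excludes it.

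I would therefore make the step a side-by-side titration of wild type and mutant against an INI1 fragment containing Rpt1, using both full-length proteins and domain fusions, with TAR titrations in the same buffer. Alongside this, compare the full-length proteins for thermal stability, oligomeric state by size exclusion with light scattering, viral DNA and LEDGF/p75 binding, 3′ processing and strand transfer.

Take two precautions. Remove bacterial nucleic acid with nuclease and high-salt washes, clearing the nuclease afterwards, because carried-over RNA could bridge or block binding. Also run GST alone to establish background.

I expect the mutant to remain folded, form oligomers and bind LEDGF/p75, with catalysis less predictable, but to lose much of its INI1 binding along with TAR binding. My expected verdict, held with moderate confidence, is that it is not selective and cannot by itself attribute abnormal cores to lost RNA binding.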